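A mouse geneticist would assume that two copies of a weakened gene reveal how weak it is. Yet deleting part of a transcription factor can raise its abundance, possibly through lost self-repression, and the surplus covers some of the defect.

Cell biologists meet something similar with a fluorescent reporter that is destroyed unless an RNA protects it. Expressed strongly, it glows without the RNA, probably because disposal falls behind. In both cases, abundance blurs a distinction.

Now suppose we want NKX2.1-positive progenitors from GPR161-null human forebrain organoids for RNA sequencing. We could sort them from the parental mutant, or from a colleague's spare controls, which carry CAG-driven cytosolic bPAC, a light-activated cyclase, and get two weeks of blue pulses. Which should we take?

Those spares count as controls only because their enzyme sits outside the cilium, and a plentiful product may not stay where it's made. Our surplus is cAMP, and our glowing control is the cytosolic line. Expect a poor ventral harvest from it, perhaps because sustained production overwhelms the separation between compartments, though that is untested.

In these organoids, prolonged cAMP elevation suppresses ventralisation whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. So count the spares as dorsalised unless someone has shown specificity at that dose and duration. Take the parental mutant, and stain siblings for NKX2.1 before you book the sorter.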